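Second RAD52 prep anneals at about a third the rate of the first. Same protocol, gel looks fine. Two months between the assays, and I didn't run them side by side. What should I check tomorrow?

Run both preps side by side first, using the same freshly diluted oligos and buffer. With two months between measurements, the assay is at least as likely to have changed as the protein.

Thaw an unused aliquot of each, spin for ten minutes at top speed in the cold, and take a UV spectrum of the supernatants. Then compare initial rates at about half, one and two times your usual concentration, in duplicate, with a no-protein control and a heat-annealed standard. Match the amount of storage buffer in every reaction.

1. If both are now equally slow, suspect the assay. Remake the oligo stocks and buffer, and check the temperature, salt and magnesium. A changed no-protein rate also points this way. The first prep could have aged, so consider that if fresh reagents don't restore the rate. If both are fast, the slow run was a one-off.
2. If the gap closes after remeasuring the protein, it was a concentration error or loss to precipitation. Confirm by loading equal amounts on one gel. Annealing has an optimum protein to DNA ratio, so too much RAD52 can slow it as well as too little.
3. If only the second is slow and its A260/A280 is above about 0.7, compared with roughly 0.6 for clean protein, suspect bound nucleic acid. It blocks binding sites, inflates A280 and won't show with Coomassie. Rerun it over heparin with a salt gradient.
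4. If only the second is slow and it loses protein on spinning or scatters at 320 nm, suspect aggregation. Run it over a sizing column, keep the main peak away from the void, and store it with at least 200 mM salt and 10% glycerol.

If the gap persists with clean spectra, compare ssDNA binding by gel shift to estimate the active fraction. Human RAD52 can also form both open rings and less active closed rings, which look identical by SDS-PAGE. This may not hold in every lab, so check by running both preps on Resource S (pH 7.0, 0.2 to 0.6 M NaCl). Open rings elute first, so a larger late peak in the slow prep would suggest more closed rings, which EM can confirm. Otherwise, I'd remake a prep that binds poorly. Either way, save single-use aliquots of the better batch as a reference for every future assay.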